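A procedure that makes molecules react in order to reveal them can generate forms that the sample never held. When PCR amplifies long and short splice variants together, unequal strands can pair into looped hybrids. Their slow gel bands resemble additional variants, but amplifying the two purified products together recreates them.

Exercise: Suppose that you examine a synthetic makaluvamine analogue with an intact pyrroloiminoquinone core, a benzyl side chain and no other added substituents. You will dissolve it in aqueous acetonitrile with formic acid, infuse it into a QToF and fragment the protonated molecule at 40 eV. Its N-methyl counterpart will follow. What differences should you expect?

Solution: Here too, detection involves a transformation that may create what it seems to uncover. Collisions stand in for thermal cycling, and a methyl-loss peak for the extra band, although covalent bonds change here. Expecting that peak only from the second compound risks declaring the first contaminated or mislabelled.

Methyl-free makaluvamine I loses •CH₃ and CH₄ at this energy, apparently through core rearrangement, so neither loss demonstrates N-methylation. Your analogue may do likewise, and its pure spectrum will settle that. The difference to expect is 14.0157 Da between the precursors, and between fragments retaining the whole core with its methyl. Assign methylation from those paired shifts, and save both spectra as references.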